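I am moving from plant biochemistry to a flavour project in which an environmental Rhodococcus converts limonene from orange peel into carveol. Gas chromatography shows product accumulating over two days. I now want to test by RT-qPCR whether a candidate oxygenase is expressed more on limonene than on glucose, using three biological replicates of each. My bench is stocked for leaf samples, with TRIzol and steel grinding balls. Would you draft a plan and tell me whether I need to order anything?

Order lysozyme, a silica spin-column RNA kit and DNase. Your leaf routine transfers poorly, because steel balls seldom recover undamaged RNA from rhodococci. Concentrated lysozyme opens them dependably despite their mycolic acid coat, but it needs the column afterwards. Expect little or no intact RNA if you put the digest into TRIzol.

Begin with a rehearsal on both substrates, as it is not established that every kit performs equally well. For each sample, remove all medium from a 10 mg wet pellet and mix in 100 µL of 40 mg/mL lysozyme, with no SDS. Allow a full 60 minutes at 37 °C, add the kit's lysis buffer, purify, and digest the DNA. You should obtain several micrograms or more, with clear 23S and 16S bands.

For the real comparison, start four cultures per substrate if about nine in ten rehearsals work, or five if nearer eight in ten do. Run no-reverse-transcriptase controls throughout. The incubation's effect on transcript levels is uncertain, so verify any modest induction using cells stabilized as you collect them.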